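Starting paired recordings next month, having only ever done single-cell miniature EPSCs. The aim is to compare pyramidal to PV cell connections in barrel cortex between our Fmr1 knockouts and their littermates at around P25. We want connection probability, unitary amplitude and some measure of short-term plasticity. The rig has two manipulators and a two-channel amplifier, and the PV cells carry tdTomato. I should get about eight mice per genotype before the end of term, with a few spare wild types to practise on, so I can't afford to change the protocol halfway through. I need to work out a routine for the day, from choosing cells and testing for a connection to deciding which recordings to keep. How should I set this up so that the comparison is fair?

Have someone code the mice so that you record and analyse blind, and run same-sex littermates on consecutive days in random order, within P23 to P27. Use the practice animals to settle the protocol, then freeze it.

I'd cut 300 µm slices and record at 32 to 34 °C in 2 mM calcium and 1 mM magnesium. Use potassium gluconate internal in both pipettes, with about 0.2 mM EGTA. Leave out the caesium and blockers from your mini experiments, and flush any TTX from the lines.

Stick to one layer and choose cells within 50 µm of each other, at least 40 µm deep. Log distance and depth, since both affect connectivity. Position both pipettes before sealing either, then hold the PV cell at -70 mV and fire the pyramidal cell with 2 ms pulses of 1 to 2 nA.

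Break into the pyramidal cell last and log both break-in times. In rat layer 5A, presynaptic dialysis can raise release and lower the paired-pulse ratio over 20 to 30 minutes, whereas layer 2/3 stays stable. Your mice may differ, so follow a few practice pairs for 50 minutes. If they drift, keep the early measurement as primary, add a second after the plateau and compare genotypes separately in each window.

Starting five minutes after presynaptic break-in, give five spikes at 20 Hz every 15 seconds. Collect 30 sweeps from every pair, and extend to 50 if connected. This gives you all three measures. Call a connection when the average shows an EPSC beginning within 3 ms of the spike peak and exceeding three times its baseline noise SD. Include failures in amplitudes, and calculate plasticity ratios from averaged responses.

Keep pairs with overshooting spikes and resting potentials below about -55 mV. For amplitude and plasticity, also require postsynaptic series resistance under 20 megohms, changing less than 20%. Log every tested pair, and apply identical criteria to connected and unconnected ones when counting connectivity.

Aim for five or six tested pairs per mouse, and account for mouse in the analysis with a mixed model. Forty or so pairs per genotype will reveal only large connectivity differences, so I'd make short-term plasticity the primary outcome. If practice yields are low, keep each good PV cell and test up to three pyramidal partners with fresh pipettes.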